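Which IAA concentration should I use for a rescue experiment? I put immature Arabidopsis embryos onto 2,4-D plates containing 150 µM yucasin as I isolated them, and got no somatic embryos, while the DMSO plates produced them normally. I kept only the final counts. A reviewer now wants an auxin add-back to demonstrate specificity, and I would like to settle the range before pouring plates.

The natural first move is to add an IAA series to your existing setup, but you may have no developmental block to rescue. Direct plating on yucasin can kill every explant, so your zero is inconclusive without survival data. Give all embryos one day on 2,4-D medium without inhibitor, then transfer them to solvent, yucasin, or yucasin plus IAA. Confirm that the yucasin-only explants stay alive and yield fewer embryos before interpreting any rescue. Try 12–500 nM IAA initially, but titrate, because that range applies to AHL15-induced cultures without 2,4-D.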